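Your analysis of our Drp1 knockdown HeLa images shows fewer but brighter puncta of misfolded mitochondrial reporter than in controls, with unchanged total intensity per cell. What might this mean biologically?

Most likely, the same amount of misfolded protein is collecting in fewer, larger deposits. Drp1 knockdown leaves mitochondria elongated and interconnected, so reporter that would have been divided among separate organelles can meet and coalesce. Unchanged total intensity fits redistribution, and gives no sign of a change in overall load. It doesn't establish that aggregation or clearance is unchanged, though, because the total includes soluble reporter and misfolded fusions may fluoresce poorly.

The main alternative is crowding. Drp1-depleted mitochondria often cluster around the nucleus and form swollen bulbs, so several small puncta can be segmented as one, and a bulb full of soluble reporter can resemble an aggregate. Nucleoids also cluster in these bulbs. A less likely explanation is that small deposits are still present but fall below the detection threshold, especially if it scales with each image's brightness.

I would first revisit the unsaturated z-stacks with one fixed threshold and measure the fraction of each cell's reporter that lies in puncta. A similar fraction in fewer objects supports coalescence or crowding, while a higher one suggests more aggregation. Then compare the reporter with a soluble matrix marker. True deposits should be enriched relative to that marker, whereas bulbs will be bright in both channels. Photobleaching gives a second test, since soluble protein in a connected network recovers within seconds and aggregates recover poorly. Super-resolution imaging can separate clustered puncta, and a detergent solubility blot is a good fallback if the images remain ambiguous.

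If the deposits are real, fission may normally keep them small enough to be removed by mitophagy or shared between daughter cells. To test clearance, switch off reporter expression, if it is inducible, and follow its loss over about 24 hours. Before building on the result, confirm it with a second siRNA or a resistant Drp1 rescue. For now, you can say that Drp1 depletion concentrates the reporter into fewer resolvable puncta.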